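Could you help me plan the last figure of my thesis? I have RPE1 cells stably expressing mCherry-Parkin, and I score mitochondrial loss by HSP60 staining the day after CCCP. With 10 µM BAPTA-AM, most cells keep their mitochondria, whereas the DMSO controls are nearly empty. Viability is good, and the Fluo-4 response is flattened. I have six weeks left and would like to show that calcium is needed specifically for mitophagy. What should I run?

First, find a BAPTA-AM dose that leaves general autophagy working. Your present dose can suppress the shared degradation pathway, which would preserve HSP60 staining without any mitophagy-specific role for calcium. Neither viability nor Fluo-4 would reveal that.

1. Fix the schedule. Give 10 µM CCCP for 3 h with the chelator present, followed by 21 h in fresh medium for clearance. Load the chelator identically in every assay.

2. Prepare DMSO and 2.5, 5 and 10 µM BAPTA-AM, each with and without CCCP. Run each condition with and without 200 nM bafilomycin A1 for about 2 h, making sixteen wells per repeat.

3. Blot for LC3 and normalize for loading. Calculate flux = LC3-II with bafilomycin − LC3-II without it. If bafilomycin adds nothing, flux has stalled.

4. Keep only doses with flux close to the matching DMSO control. Expect 5 µM to be your best candidate, with a weaker phenotype than you have now. Support for that number is limited, and a nonsignificant difference does not prove intact flux, so examine the size and spread of your own estimates.

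5. At the accepted dose, score the percentage of cells retaining more than five mitochondria. If only rejected doses inhibit clearance, chelation cannot support your claim.

6. Image live cells to locate the affected step. Follow fragmentation, Parkin recruitment and perinuclear clustering, of which clustering is the likeliest to suffer.

7. Compare equimolar EGTA-AM, which has similar affinity but binds calcium far more slowly. Inhibition by BAPTA alone suggests fast, local signals, although off-target effects remain possible.

8. Seek genetic support by silencing the mitochondrial calcium uniporter or all three IP3 receptors together. Silencing a single isoform can miss the effect.

If time runs short, protect the first five steps, because the meaning of the figure depends on them.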